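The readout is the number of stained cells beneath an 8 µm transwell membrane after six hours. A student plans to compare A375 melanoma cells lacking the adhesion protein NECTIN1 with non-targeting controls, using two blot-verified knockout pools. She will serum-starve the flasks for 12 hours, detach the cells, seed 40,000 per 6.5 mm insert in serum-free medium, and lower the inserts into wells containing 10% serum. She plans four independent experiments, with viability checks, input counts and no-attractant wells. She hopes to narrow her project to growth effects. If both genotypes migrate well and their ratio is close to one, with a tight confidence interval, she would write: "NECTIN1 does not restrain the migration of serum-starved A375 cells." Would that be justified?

A ratio near one excludes a restraining effect only if that restraint could operate during the assay. Two verified pools make failed knockout unlikely, viability checks and input counts address unequal loading, and a tight interval across four experiments addresses imprecision. What remains is the state of the cells during those six hours.

A transwell assay is suited to individual cells moving toward an attractant, with prior starvation serving to sharpen the response. Here, however, starvation is part of the biological claim, and the protein acts largely by binding partners on neighboring cells. Both contact and starvation therefore need to hold during the measurement.

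A 6.5 mm insert has an area of about 33 square millimeters, so 40,000 cells have roughly 830 square micrometers each, a spacing of about 29 µm. Many could touch once spread, so contact is not excluded. However, detachment breaks the junctions formed during starvation, and any replacements must form while migration is already under way.

Those replacements would also form in the presence of serum. The membrane is only about 10 µm thick, a distance that growth factors diffuse across in seconds. Cells at the pores are therefore exposed almost immediately, even while the bulk of the upper medium remains low in serum. Growth factor signaling responds within minutes, so most of the assay measures cells that are being refed.

This matters because growth factors regulate both adhesion and motility. If NECTIN1 holds cells together specifically when serum is scarce, the protocol would dismantle that restraint and remove the condition needed to rebuild it. Both genotypes would then migrate well, with a reproducible ratio near one, exactly as they would if NECTIN1 had no role. Such dependence is a possibility that this design leaves untested. The no-attractant wells do remain starved, but they also contain freshly dissociated cells and may yield too few crossings for a useful comparison.

The sentence would therefore not be justified. The result would support only that NECTIN1 loss did not measurably alter migration toward serum in previously starved, dissociated cells. Before narrowing the project to growth, she should compare the genotypes by time-lapse tracking of cells leaving established clusters, kept attached and serum-free throughout the measurement.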